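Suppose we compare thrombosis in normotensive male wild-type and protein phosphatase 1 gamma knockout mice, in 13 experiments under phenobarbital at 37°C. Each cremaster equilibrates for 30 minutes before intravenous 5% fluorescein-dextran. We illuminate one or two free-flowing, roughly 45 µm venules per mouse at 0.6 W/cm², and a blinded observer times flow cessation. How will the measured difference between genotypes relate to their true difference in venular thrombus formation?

I start with what stops the flow. Illuminated fluorescein generates reactive oxygen species, which injure the endothelium and trigger a platelet-rich thrombus. For the timing to mislead, something else would have to change the injury or the ease of blockage unequally between genotypes.

Vessel size and flow are the obvious candidates, since a wider venule needs more thrombus and shear affects platelet delivery. But the venules are selected at about 45 µm and are flowing freely, and the mice are normotensive. A few micrometres of variation should mainly add scatter. Mimicking a substantial change in occlusion time would need a consistent imbalance in diameter or shear, and nothing here suggests one. Recording diameter and red cell velocity would document that.

Next I consider what else the reagents do. Dextran can interfere with platelet function at plasma-expanding doses, but a small labelling bolus, dosed by weight, should contribute little and is shared by both groups. Fluorescein is also the photosensitizer, so stray light could start the injury early, but giving it after equilibration and fixing the irradiance limits that. Phenobarbital can depress the circulation, which normal blood pressure makes a minor concern. Surgery promotes leukocyte rolling and cooling changes vascular tone, but both groups get the same settling period at 37°C. Male knockouts have defective sperm production, yet that gives me no good reason to expect a different light dose in an exposed cremaster venule.

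I therefore expect the measured difference to track the true difference in venular thrombus formation in direction and approximate size for this injury model, with two venules from one mouse treated as one animal's result. Longer times to cessation in knockouts would mean slower occlusive thrombus formation, and similar times would argue against a large effect. Because the deletion is body-wide, that result would not by itself assign the effect to platelets rather than endothelium.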